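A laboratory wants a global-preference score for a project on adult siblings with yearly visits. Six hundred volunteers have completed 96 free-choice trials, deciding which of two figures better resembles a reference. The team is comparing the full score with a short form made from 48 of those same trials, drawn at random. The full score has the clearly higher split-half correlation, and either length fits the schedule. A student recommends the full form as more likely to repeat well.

Begin by checking whether the candidates could differ in how stable their underlying bias is over time.

Question 1. When can split-half correlations put bias scores in the wrong order?

They can do so when tasks tap tendencies of unequal stability. Reporting letters at an instructed level can be highly consistent within a visit yet retest around 0.3-0.4, whereas undirected matching can look noisier and retest near 0.7. Estimates from few trials and modest samples add further uncertainty.

Question 2. Could that reversal be expected here?

No. The short form is a random subset of the full form, so both measure the same preference with the same stability. They differ in measurement noise, and the large sample makes that comparison precise.

Question 3. What should the laboratory do?

It should adopt the full form and report its reliability as 2h/(1+h), where h is the split-half correlation. Retest is approximately stability × √(reliability₁ × reliability₂), so with stability shared, the more reliable form should repeat better. The student is right.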